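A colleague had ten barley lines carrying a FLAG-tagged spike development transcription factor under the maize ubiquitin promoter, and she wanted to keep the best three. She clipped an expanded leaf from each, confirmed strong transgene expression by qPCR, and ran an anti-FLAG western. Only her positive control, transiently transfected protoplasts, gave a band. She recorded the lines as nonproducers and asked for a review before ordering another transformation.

The natural first move is to repeat the leaf blot with harsher buffer and more inhibitors. That cannot restore protein destroyed before harvest. Leaves may transcribe a regulator abundantly while their proteasomes remove it, even though it accumulates in the organs where it normally works. Her control shows that detection works, but a heavy plasmid dose can probably outrun degradation.

She should keep the lines and change the tissue. Expression data will show where and when the native gene peaks, probably in the immature spike. She should dissect that tissue from spare transgene-positive siblings and blot it beside leaves, with nontransgenic samples of both. If it gives a specific band, she can compare all ten lines there at one stage.

To investigate the blanks, she should incubate leaf protoplasts from a stable line with 50 µM MG132 or DMSO alone, extracting at zero, two and four hours. A band found only with MG132 points to proteasomal turnover. Evidence for this tissue pattern is limited, so her pilot should decide what she samples.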